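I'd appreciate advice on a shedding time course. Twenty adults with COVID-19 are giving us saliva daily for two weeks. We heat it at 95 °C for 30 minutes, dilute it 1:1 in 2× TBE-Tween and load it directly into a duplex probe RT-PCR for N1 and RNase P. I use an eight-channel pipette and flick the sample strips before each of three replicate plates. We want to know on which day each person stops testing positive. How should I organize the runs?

Your clearance dates could come out too early. Flicking resuspends particulates that can push threshold cycle (Ct) values past the cutoff, and weak, late specimens have the least margin.

1. Do all mixing when you add buffer, then leave the strips upright for five minutes or longer.
2. Take 5 µL of supernatant per 15 µL of master mix, checking that all eight tips clear the sediment. Load all three plates without flicking, and wait again if anything gets stirred up.
3. Verify the benefit first, because reports conflict and the supporting evidence used SYBR Green. Spike a few dozen separate negative salivas with inactivated virus at about a million copies per mL before heating. Compare detection and Ct in mixed and settled replicates.
4. Challenge the negatives that define clearance. Settled saliva can still lose N1 while RNase P looks normal, so process a separately spiked aliquot. If the spike fails, extract RNA or obtain a swab, since further dilution is an unreliable rescue.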